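# Counting RNA 5′ ends in gel-selected libraries

## Does a gel cut keep adapter out of the reads?

Do not count on it. In random-primed, PCR-amplified E. coli 5′-end RNA-seq, expect about half of 44-nt reads to contain 3′ adapter, even when the cDNA gel cut should leave only inserts of at least 44 nt. Requiring full-length genome matches discards those reads and undercounts loci that yield mostly short inserts. Short fragments may survive the cut by diffusing or pairing with longer ones, but neither has been shown.

This expectation rests on a single data set. Whether it holds for other organisms, bead selection or ligated 3′ adapters is not established.

## Does my library need rescue?

Search a sample of raw reads for your 3′ adapter and plot where it starts. If adapter is rare and nearly all reads align, ordinary full-length alignment is right. If it is common, rescue the reads as below. If you cannot check, rescue unaligned reads by default and keep their counts separate.

## How do I recover the lost 5′ ends?

Prefix matching is workable, though not proven better than adapter trimming. Match whole reads exactly, set the matches aside, shorten the rest by one base at the 3′ end, and repeat. Count each 5′ position by strand and matched length. Give a read with n locations a weight of 1/n at each, and keep unique-only counts too.

Call an insert short only when adapter follows the match, because a sequencing error can also end a match. Where too little read remains to recognize adapter, keep the 5′ position but leave the insert length unassigned.

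A k-base sequence has about 2G/4^k chance matches in a genome of G bases. For 4.6 Mb, that is about 35 at 9 nt and 0.03 at 14 nt. Try a minimum of 14–16 nt first, and trust only lengths where real reads map clearly more often than shuffled ones.

## Can I pool the lengths afterward?

Pooling can hide differences between loci. Some promoter-dense regions give few full-length reads, but their share rises at about 14 nt and below, where mapping becomes less reliable.

Compare region sets at each length using (reads in the regions / all mapped reads of that length) / (total region length / G). Uniform coverage gives 1. Include non-promoter regions as controls.

Short inserts may represent short transcripts, but this has not been shown. Degradation or random priming near the 5′ ends of longer RNAs could also produce them. Report insert lengths rather than RNA lengths, and accept a difference between regions only if it persists in uniquely mapped reads of trusted lengths.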